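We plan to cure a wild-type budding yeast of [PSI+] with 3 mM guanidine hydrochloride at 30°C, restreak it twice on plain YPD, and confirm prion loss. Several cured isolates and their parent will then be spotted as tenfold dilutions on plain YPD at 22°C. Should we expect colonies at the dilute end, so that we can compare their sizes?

Whenever one group has received an inhibitor, ask whether the compound could reach the readout by a second route, since both effects would be reported as one. Ranolazine, for instance, blocks a current that lengthens the electrical pulse of mouse heart cells, yet makes the pulse longer still, probably through other currents.

The corresponding danger here would be guanidine's toxicity in the cold. A 3 mM dose that is well tolerated at 30°C can keep diluted wild-type cells from forming colonies at 22°C, mimicking a requirement for Hsp104. That requires cells to be growing on the drug while cool, however. Yours will have left it two passages earlier, and the assay plates contain none.

So expect colonies, arriving later than at 30°C as usual. Spot equal cell numbers, photograph at matched times, and compare the cured isolates directly with their parent.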